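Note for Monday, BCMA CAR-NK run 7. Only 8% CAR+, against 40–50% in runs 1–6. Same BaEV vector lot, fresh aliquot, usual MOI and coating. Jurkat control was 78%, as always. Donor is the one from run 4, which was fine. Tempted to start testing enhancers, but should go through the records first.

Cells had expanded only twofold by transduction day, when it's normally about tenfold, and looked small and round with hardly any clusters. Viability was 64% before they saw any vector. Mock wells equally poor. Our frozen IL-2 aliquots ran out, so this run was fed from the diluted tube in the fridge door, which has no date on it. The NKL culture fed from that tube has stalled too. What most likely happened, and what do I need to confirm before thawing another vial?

Most likely the IL-2 in the fridge-door tube had lost activity, or was diluted wrongly. The cells were failing before they saw vector, mocks were equally poor, and IL-2-dependent NKL stalled on the same tube. Poorly activated NK cells transduce badly with BaEV, while Jurkats don't need IL-2, so their 78% clears the vector. Enhancers can wait.

Before thawing, I need to show that new IL-2 rescues growth. I'll wash NKL and split them into no IL-2, suspect IL-2 and fresh IL-2 at our usual dose, all in run 7's base medium, plus fresh IL-2 in new medium. Counts and viability at 48 to 72 hours should settle it, using healthy NKL if ours are too far gone. Rescue by fresh IL-2 in the old medium confirms the tube. Growth only in new medium points to the medium or serum. If nothing grows, I'll test for mycoplasma and check the incubator.

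On Monday I'll quarantine the tube, find out who else used it, and check whether medium, serum or feeder lots changed. New IL-2 gets reconstituted per the datasheet, with carrier protein and its IU conversion checked, then frozen in dated, single-use aliquots.

Run 7 isn't worth rescuing for functional data. Run 8 keeps the original protocol, but only gets vector if the cells are clustering, above about 85% viable and near their usual tenfold expansion.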